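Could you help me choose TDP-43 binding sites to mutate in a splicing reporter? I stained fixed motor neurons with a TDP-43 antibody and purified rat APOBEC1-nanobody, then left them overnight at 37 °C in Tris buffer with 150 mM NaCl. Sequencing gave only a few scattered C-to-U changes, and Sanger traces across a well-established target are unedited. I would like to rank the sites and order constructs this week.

Postpone the ranking, because your buffer probably suppressed editing. This enzyme reaches roughly 25% overnight at best, and 75 mM NaCl or 25 °C can make it invisible by Sanger.

Not every lab sees this, so first compare 20, 50, 75 and 150 mM NaCl on a test RNA, including an enzyme-free control.

Then repeat the staining, binding and washing in ice-cold phosphate-buffered saline as a temporary brake. Release it with two cold rinses in 20 mM NaCl buffer and overnight incubation there at 37 °C. Rank only reproducible, antibody-dependent clusters.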